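A zebrafish immunologist would naturally assume that a cell glowing with the macrophage reporter mpeg1:mCherry is a macrophage. I read that at larval tail wounds some are neutrophils, so a drug that only holds back neutrophils can seem to act on macrophages.

Likewise, Ucp1-CreERT2, a mouse line for deleting genes in brown fat, also acts in a few cells of the brain's choroid plexus, which tests of the obvious organs miss. Both labels look exclusive until someone examines the right bystander.

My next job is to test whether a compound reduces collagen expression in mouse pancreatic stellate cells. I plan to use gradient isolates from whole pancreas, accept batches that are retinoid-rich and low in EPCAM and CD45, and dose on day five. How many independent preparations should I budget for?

Before counting replicates, I notice that my acceptance rule is my only evidence of what they contain. Retinoid could be shared, like the red reporter. EPCAM and CD45 resemble the list of obvious organs, clearing only the suspects someone thought of. The bystander here is known to be mesothelium from the pancreatic surface. I could credit its drug response to stellate cells, and more replicates would only make me surer.

Batches that pass my rule can be roughly a third mesothelial, though that figure is thinly supported. I'll first stain day-five pilot cultures for mesothelial GPM6A and fibroblast SCA1, and measure Msln and Upk1b against Dpt. If mesothelium is appreciable, I'll sort retinoid-positive, F4/80-negative, SCA1-positive cells, provisionally requiring at least 90% SCA1-positive and under 5% GPM6A-positive. Variation among batches meeting that standard will set my replicate number.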